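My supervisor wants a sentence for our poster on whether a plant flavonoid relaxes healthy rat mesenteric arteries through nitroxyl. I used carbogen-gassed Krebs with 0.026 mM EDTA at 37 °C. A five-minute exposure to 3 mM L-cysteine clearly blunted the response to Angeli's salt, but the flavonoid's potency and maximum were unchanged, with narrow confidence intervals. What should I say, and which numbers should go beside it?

Say that the findings argue against extracellular nitroxyl as the flavonoid's mediator. A negative result would be doubtful in chelator-free Krebs, where cysteine sometimes fails against genuine donors in these vessels. You had EDTA present and your reference donor was inhibited, so the straightforward reading holds and nothing needs repeating.

For each agent, show ΔpEC50 (control minus cysteine) and the change in maximal relaxation, both with confidence intervals, as inhibition can appear in either. Add the fold shift, 10^ΔpEC50, and put the buffer composition in the legend.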